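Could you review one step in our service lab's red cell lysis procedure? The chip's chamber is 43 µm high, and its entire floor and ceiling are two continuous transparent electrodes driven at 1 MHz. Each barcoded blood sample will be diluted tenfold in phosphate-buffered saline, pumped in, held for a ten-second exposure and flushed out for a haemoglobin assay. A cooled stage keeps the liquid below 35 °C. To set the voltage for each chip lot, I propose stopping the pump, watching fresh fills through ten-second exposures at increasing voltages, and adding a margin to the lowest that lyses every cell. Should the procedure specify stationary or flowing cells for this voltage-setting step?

The voltage-setting step should reproduce the exposure that real samples receive. In service, cells are pumped in and held for ten seconds, so they are stationary while the field is on. Calibrating under flow would introduce a spread of residence times, with cells near the midplane passing fastest, and could carry survivors out of view.

Stopping the pump could mislead if cells collected in weak-field regions. Patterned electrodes can create such refuges, but continuous plates 43 µm apart give an essentially uniform field across the gap. Settling, at roughly a micrometre per second, therefore does not move cells out of the field. Red cells may align or form chains, altering their thresholds, but they will do the same during service runs. Resistance in the transparent films can lower the voltage along the chamber when it is filled with conductive saline. That pattern is also the same in service, and stationary cells show it directly as local survival, which the requirement to lyse every cell already addresses.

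Heating and electrode reactions might otherwise favour continuous flow. Here the stage holds the liquid below 35 °C, well short of thermal haemolysis, and driving at 1 MHz strongly suppresses electrolysis. Fresh fills prevent damage at one voltage from lowering the apparent threshold at the next, while also resetting changes in the medium caused by released cell contents. The added margin allows for ordinary variation among samples and chips within a lot.

Specify stationary cells, with the pump stopped and a fresh fill for each ten-second exposure, as proposed. This matches the service conditions, and the choice can be made with high confidence.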